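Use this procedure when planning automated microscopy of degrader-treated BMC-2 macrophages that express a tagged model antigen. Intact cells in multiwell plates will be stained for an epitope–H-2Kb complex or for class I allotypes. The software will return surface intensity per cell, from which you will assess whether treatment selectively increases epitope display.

1. Turn off any normalization to H-2Kb. Degrading the antigen raises that total in these cells, so scaling by it hides some induction, whichever instrument collects the light.
2. Subtract stained parental wells' intensity to isolate epitope signal, and compare treated with vehicle wells.
3. Export H-2Kb as an independent measurement, since its increase belongs to the response.
4. Image parental cells, untagged-antigen cells and non-presenting H-2Db, which should all ignore treatment. If they do, score increased epitope staining as selective.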